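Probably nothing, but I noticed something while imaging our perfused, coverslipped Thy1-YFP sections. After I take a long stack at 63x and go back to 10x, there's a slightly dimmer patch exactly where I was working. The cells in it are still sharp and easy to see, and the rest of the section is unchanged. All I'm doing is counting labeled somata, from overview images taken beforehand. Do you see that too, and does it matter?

That's ordinary photobleaching, and it's very common after a long stack. The 63x objective concentrates light on a small area, so some of the YFP there fades permanently. It doesn't affect your counts, because your overview images were taken beforehand.

Two habits are enough:

- Keep taking overviews first, including any neighboring fields you might want later.
- If you ever measure brightness or recount faint cells, use the original images or an unexposed section.

There's no need to change your preparation or repeat anything, so carry on counting.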